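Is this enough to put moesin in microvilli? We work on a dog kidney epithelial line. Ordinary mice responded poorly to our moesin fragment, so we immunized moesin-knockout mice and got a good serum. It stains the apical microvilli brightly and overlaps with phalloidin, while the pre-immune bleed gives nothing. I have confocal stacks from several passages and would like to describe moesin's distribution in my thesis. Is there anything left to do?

Yes. First find out how much moesin this line contains compared with its paralogs, ezrin and radixin. Many epithelia are rich in ezrin and poor in moesin, and all three proteins can occupy microvilli. If moesin is scarce, slight binding to ezrin could produce your whole image.

Your mice had their own ezrin and radixin, but tolerance does not reliably prevent antibodies against them. Those antibodies would appear after immunization, so the early bleed cannot reveal them.

1. Blot your own line next to a moesin-rich tissue such as spleen, probing for all three proteins with validated antibodies that recognize the dog versions. Expression in another species, tissue or age is no substitute. Include purified standards on each blot, since different antibodies give different signals per nanogram. Begin with 2–8 ng beside 25 µg of lysate, and adjust until the standards bracket your bands.

2. Identify the bands your serum detects in material expressing both moesin and the suspected paralog. A moesin band disappears in the moesin knockout. A paralog band remains there, weakens in that paralog's heterozygote and disappears in its knockout.

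3. Stain your parental line alongside moesin-null and paralog-null derivatives, with identical fixation and imaging. Verified knockdowns will do if necessary. Anything left in moesin-null cells is something else, and its loss when you remove a paralog tells you which. This step matters because blots cannot predict the strength of cross-reaction after fixation.

4. If you find cross-reaction, adsorb the serum against the purified paralog and repeat the checks. If moesin is undetectable, move to a line that expresses it, although a blank lane does not prove total absence.

For now, write that the serum labels microvilli. Should moesin prove scarce and a recognized paralog plentiful, add that the label may well be that paralog. The serum can still serve for blots on which the bands separate.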